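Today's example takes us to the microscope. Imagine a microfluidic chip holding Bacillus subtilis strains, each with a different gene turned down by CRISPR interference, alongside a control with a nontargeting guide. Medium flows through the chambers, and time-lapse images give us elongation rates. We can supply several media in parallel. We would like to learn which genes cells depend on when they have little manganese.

What should go in the reservoirs? Most of you will suggest everything except manganese. But a cell that manages manganese badly may grow normally if it has iron, and one micromolar can suffice. Your microscope would then measure a normal growth rate with great precision, and you would miss the gene. Choose that medium only when your question concerns cells with plenty of iron.

For our question, we withhold manganese, iron and zinc together. Treat RPMI plus 1% casamino acids with Chelex, and add nothing but 1 mM magnesium chloride and 100 µM calcium chloride. Grow the cells overnight in that base with the knockdown induced, dilute them 1:100, and load the chip. Run five feeds. One is the base, three contain a single metal at 1 µM, and the last contains all three metals.

Try this first with your control and, if possible, a strain known to be sensitive. A healthy control tells you nothing about masking. Flow keeps delivering trace metals, so check that the sensitive strain really slows. If the control barely elongates, add the least supplement that permits measurement and confirm that the difference remains.

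Now, within each feed, divide the knockdown's elongation rate by the control's during steady growth. Look for a ratio below one in the base that climbs toward one with manganese. What if iron raises it too? Keep it! That is the very strain your first design would have lost.

Have we proved specificity? We have not, because three metals were missing. Repeat the knockdown in cells lacking manganese importers, and ask whether the defect deepens relative to that background's own control. Then measure cellular manganese and a starvation reporter. The same content with more starvation signal suggests higher demand. Vary the carbon source and oxidative stress as well.

Remember that masking is known from only one gene in one species, and its mechanism is unproven. Your iron feed lets you check for it.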